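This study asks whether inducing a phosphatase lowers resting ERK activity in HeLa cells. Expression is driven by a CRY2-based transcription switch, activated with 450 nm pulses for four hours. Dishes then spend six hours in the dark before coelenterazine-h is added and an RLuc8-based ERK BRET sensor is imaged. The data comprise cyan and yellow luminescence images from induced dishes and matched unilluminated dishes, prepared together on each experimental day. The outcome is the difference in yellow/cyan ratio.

Six hours of darkness separate the last blue pulse from substrate addition and imaging. Light near 440 nm can suppress RLuc8/coelenterazine-h emission and inflate the yellow/cyan ratio when cells are illuminated with substrate present and read immediately. That effect clears within about two minutes. Here no substrate is present during illumination, and no stimulus is given during recording. The 450 nm induction will therefore be retained, and the ratios will be analyzed in the standard way.

We will subtract background from each channel, apply the same cell outlines to both, and divide yellow by cyan for each cell. Cells with saturated pixels or signal too weak to quantify will be excluded using thresholds fixed before conditions are unmasked. No recovery interval needs to be removed.

Cell ratios will be averaged within each dish, and dishes within each condition and day. We will calculate the induced minus unilluminated difference for each day and report its mean and 95% confidence interval, treating days as replicates. A shift toward the sensor's inactive state will be read as reduced ERK activity.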